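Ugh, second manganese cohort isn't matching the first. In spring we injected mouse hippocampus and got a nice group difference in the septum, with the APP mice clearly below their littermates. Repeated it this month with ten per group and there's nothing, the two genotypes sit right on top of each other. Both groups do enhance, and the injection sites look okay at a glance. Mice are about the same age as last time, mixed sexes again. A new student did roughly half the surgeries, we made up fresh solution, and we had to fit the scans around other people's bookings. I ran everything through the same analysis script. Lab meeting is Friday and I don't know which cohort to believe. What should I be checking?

I wouldn't believe either cohort over the other yet, but I'd check scan timing first. A transport deficit can disappear once the slower group catches up, and fitting around bookings may have shifted your interval.

Put both cohorts in one spreadsheet and plot each mouse's septal enhancement against these:

- Check hours from injection to scan. If this month's were later and APP values rose to meet the controls, catch-up is likely. If the controls fell instead, they may be past their peak. Direct targets can fade within a day as a small cortical injection empties, though hippocampal timing may differ. Either way, repeat at the spring interval, adding an earlier scan.
- Compare surgeons, and measure injection position, volume and ventricular leakage blind to genotype. The septum borders the ventricles, so leaked manganese can enhance it without transport. Exclude leaks by the same rule in both cohorts.
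- Compare injection-site intensity between batches and check the weighing record. Using anhydrous MnCl2 with the tetrahydrate's formula weight gives about 57% too much, which could mask a difference. Remake it if in doubt.
- Check the sex balance in each group and confirm the genotypes, since females often develop pathology earlier in APP lines.

Then fit both cohorts together with genotype, cohort, their interaction and scan interval. If the confidence intervals are wide, the results may be compatible, with spring overestimating a modest effect.

On Friday, show every animal and call it not yet replicated. If nothing explains it, propose a blinded repeat with one surgeon and protected scan slots.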